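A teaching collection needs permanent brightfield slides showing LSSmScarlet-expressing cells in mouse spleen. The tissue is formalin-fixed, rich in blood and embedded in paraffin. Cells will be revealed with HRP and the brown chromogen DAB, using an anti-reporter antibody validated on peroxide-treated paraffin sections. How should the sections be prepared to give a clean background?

Suppressing background means exposing the target to a reactive reagent, which is risky whenever the reagent destroys the property being measured. With LSSmScarlet, even 0.3% hydrogen peroxide for 15 minutes can abolish fluorescence, so the customary peroxidase block must be avoided when native emission is the readout.

These slides, however, depend only on antibody binding. A protein need not glow to be recognised, and this antibody's epitope is known to survive peroxide. Meanwhile, unblocked blood cells would deposit brown product of their own.

The conventional preparation is therefore correct. Dewax, rehydrate and retrieve antigen as the antibody requires. Block with 0.3% hydrogen peroxide for 15 to 30 minutes, wash, and apply serum, primary and HRP secondary. Develop with DAB, counterstain and mount.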